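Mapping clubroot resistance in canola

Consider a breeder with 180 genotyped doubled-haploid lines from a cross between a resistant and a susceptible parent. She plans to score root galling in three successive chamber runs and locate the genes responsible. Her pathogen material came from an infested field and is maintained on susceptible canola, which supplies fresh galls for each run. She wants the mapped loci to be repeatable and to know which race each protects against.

Begin by raising the inoculum from the entire spore content of one intact, washed host cell. Bulk inoculum may contain races that overcome different genes, blurring the map. Single spores rarely establish. A cell's contents usually do, and the isolate is generally nearly pure, probably because one genotype predominates within the cell.

Fresh, mature galls about five weeks old are chopped and gently shaken in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, unlit and at room temperature. Cells without leaks or internal boundaries are picked and passed through water drops until free of loose spores. Each is gently vortexed with small beads in 100 µL of water for about 12 minutes and applied to three six-day-old susceptible seedlings. Galls are harvested after five weeks.

Because the method rests on one laboratory's work and occasionally leaves a mixture, every isolate needs checking. Sequence isolates and their source population to about 40×, with depth ≥10 and minor-allele frequency ≥5%, and calculate mixed SNPs divided by all called SNPs. Race-type those scoring about 1% or less, and map against each chosen isolate separately.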